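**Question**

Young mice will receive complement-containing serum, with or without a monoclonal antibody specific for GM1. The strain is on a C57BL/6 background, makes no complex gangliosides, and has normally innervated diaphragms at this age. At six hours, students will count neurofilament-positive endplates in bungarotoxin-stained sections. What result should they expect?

**Model answer**

Using a long-lived marker to judge structure after an insult invites caution, because remnants may be counted as survivors. In susceptible mice, anti-GM1 and complement can fragment terminal neurofilament without removing its staining, leaving a misleadingly high count.

For that to happen, the antibody must bind and direct complement onto the terminal. GM1 is a complex ganglioside, so these mice lack its target. There will be no antibody-directed breakdown for the stain to conceal.

The ordinary count is suitable. Students should select endplates by bungarotoxin, score coded slides, and calculate the positive percentage for each mouse. They should expect similarly high values in both groups, and can read these as retained innervation.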